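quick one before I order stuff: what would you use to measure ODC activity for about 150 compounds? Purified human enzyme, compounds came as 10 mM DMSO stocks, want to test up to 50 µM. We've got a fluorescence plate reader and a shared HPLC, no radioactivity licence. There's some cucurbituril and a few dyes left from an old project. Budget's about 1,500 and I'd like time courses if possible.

I'd use a CO2-coupled assay with PEP carboxylase and malate dehydrogenase, following NADH loss (excitation 340 nm, emission 460 nm). It gives time courses, tolerates your 0.5% DMSO and should fit the budget. A bicarbonate reagent kit is often the cheapest source.

Start with 100 µL at pH 7.5 to 8, containing 0.1 to 0.2 mM ornithine, 10 to 20 µM PLP, 1 mM DTT, 2 mM PEP, 5 mM magnesium, 100 µM NADH and excess coupling enzymes. Use fresh, degassed buffer, seal the plates and subtract no-ODC blanks, since ambient CO2 is the main nuisance. Let the background settle and check that NADH remains before adding ornithine.

Pilot one plate to find an ODC level well above background, with preincubated DFMO as the control. Then screen at 50 µM in duplicate, counterscreen hits with bicarbonate in place of ODC, and confirm by HPLC of dansylated putrescine. HPLC is also your fallback if the background is too high.

If your leftovers are CB6 and DSMI, don't count on them for a cheaper continuous assay. Your 0.5% DMSO is about 70 mM, enough to displace most of the dye and largely erase the window, even with matched controls. You could run the reaction separately and dilute timed aliquots about 100-fold into the reporter, to roughly 0.005% DMSO, but that leaves little putrescine to detect. The exact limit depends on your conditions, so check putrescine curves across a DMSO series before relying on that or any other host and dye pair.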